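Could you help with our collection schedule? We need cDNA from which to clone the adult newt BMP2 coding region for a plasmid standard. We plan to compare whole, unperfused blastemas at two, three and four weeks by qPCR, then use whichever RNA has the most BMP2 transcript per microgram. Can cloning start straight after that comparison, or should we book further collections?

You will be ranking mixtures by a summed signal, which misleads whenever the sum is credited to just one of its sources. Here, nucleated red cells can express BMP2 and collect in blastema vessels, so your richest sample might simply be the bloodiest. Labs differ on this, and anyone claiming induction in resident cells would need to test erythrocytes first.

Your choice, however, involves no claim about which cells made the RNA. A BMP2 transcript from an erythrocyte is as good a template as one from mesenchyme, so a blood contribution would still leave you with the right tube.

Book only the three collections. DNase-treat the RNA, compare equal inputs, and start cloning from the richest intact preparation. Amplify with a proofreading polymerase and sequence the insert as usual.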